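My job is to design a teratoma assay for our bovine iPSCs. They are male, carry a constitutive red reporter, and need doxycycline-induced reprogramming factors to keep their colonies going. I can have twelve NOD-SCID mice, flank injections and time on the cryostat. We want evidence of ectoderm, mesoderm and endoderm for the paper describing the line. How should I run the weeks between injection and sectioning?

The awkward thing is that one switch has two jobs. I would turn the factors off to encourage differentiation, but they are also what keeps these cells multiplying. Whenever maturing a sample means cutting off what sustains it, waiting longer may cost me the sample itself.

Doxycycline-dependent pig iPSC grafts behave this way. They can take seven weeks to approach 10 mm and then lose half their diameter in a week off the drug, probably because engraftment leaves their need for the transgenes intact. The evidence is thin, and for cattle it only gives me a suspicion. But if it holds, a month on plain water could leave scraps, and I would report a missing lineage that the cells were able to make.

So I will build the tissue first and keep withdrawal brief. Six mice will get 2 mg/mL doxycycline in their water from injection, and six will be followed equally long without it. As each tumor nears 10 mm, within our humane limits, I will stop the drug and use calipers daily, which should show whether bovine grafts regress too. Harvest will be on day seven, brought forward if the diameter halves or drops to 5 mm. A week can be enough for all three lineages to show in pig grafts, so I will stain then for βIII-tubulin, smooth muscle actin and SOX17, counting only red cells.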